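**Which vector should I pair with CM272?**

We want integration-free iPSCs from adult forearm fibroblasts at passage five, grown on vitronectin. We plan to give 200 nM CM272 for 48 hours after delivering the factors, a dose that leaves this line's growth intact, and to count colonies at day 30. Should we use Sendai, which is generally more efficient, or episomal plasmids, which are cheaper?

**Best answer**

Most people would ask about toxicity, but your line grows normally at that dose. I'd look instead at whether the booster and the delivery method can coexist. When a vehicle has to keep copying itself inside a cell, anything that rouses the cell's defences may remove it, and a booster is worthless once there is nothing left to boost.

Sendai supplies the factors only while its RNA replicates, and CM272 switches on type I interferon response genes in fibroblasts. The drug helps the factors bind chromatin but can't reprogram anything alone, so your apparently stronger option could waste the month.

Take the plasmids. CM272 added after Sendai transduction can leave no colonies at all, probably through that antiviral response, although the evidence is limited. Extra wells are unlikely to rescue it. With episomal plasmids, the drug raises yield much as it does with lentivirus, roughly threefold. Transfect, give your 48-hour treatment, and compare colonies per cell seeded with vehicle wells from the same donor. If you end up needing Sendai, leave the CM272 out.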